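Can a 20 µm filter stop a 1 µm cell? Fibrous cartridges used to prefilter seawater remove a substantial share of such cells, probably by snagging them within the material. Equipment can retain what its specification suggests it will release, so recovery has to be measured.

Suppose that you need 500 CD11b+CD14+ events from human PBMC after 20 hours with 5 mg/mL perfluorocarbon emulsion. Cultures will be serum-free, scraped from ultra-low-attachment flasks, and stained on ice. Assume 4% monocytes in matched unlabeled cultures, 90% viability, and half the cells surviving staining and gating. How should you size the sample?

Here too the target touches a surface before being counted, and whatever stays there goes unrecorded. The flask may hold labeled monocytes as the cartridge holds plankton, leaving an ordinary sample too small. Adherence is unproven, however, and CD14 may instead be hidden, so changing vessels is no assured cure.

Labeling can reduce the measured frequency 8- to 17-fold despite scraping and preserved viability.

1. Assume 5–12% of baseline until you have paired pilot data.
2. Allow 500 / (0.04 × 0.05), or 250,000 live events.
3. Divide by 0.9 and 0.5, and stain about 560,000 cells.
4. Inspect the flasks and compare absolute monocyte yields with unlabeled controls, however good the viability.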